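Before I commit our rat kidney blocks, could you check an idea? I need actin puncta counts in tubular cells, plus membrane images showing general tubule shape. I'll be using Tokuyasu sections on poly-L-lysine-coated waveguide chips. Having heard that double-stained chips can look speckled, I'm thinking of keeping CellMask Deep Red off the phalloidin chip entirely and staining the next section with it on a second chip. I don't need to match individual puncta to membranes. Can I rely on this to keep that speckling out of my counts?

Yes. The speckling you've heard about comes with the combination of CellMask and phalloidin, and phalloidin without the membrane dye does not give it. Used together, they can cover the chip surface with dense bright spots in the actin channel. Wherever those overlap a tubule, you would risk either counting false puncta or throwing out real ones. Why the spots form is unresolved, but your actin chip will never receive the combination.

Here is how I would run it.

1. Collect consecutive sections on two chips, noting their orientation so that you can find the same tubules.
2. Wash the sucrose-methylcellulose off both with three changes of PBS, each for 10 minutes at 37 °C. Kidney can be handled this way, though samples differ in their best temperature.
3. Give the actin chip Phalloidin-Atto565 at 1:100 in PBS for 15 minutes, followed by two 5-minute PBS washes.
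4. Counterstain it with Sytox Green at 1:500 for 10 minutes, and do those two washes again.
5. Stain the second chip with CellMask by your usual procedure. Expect some background from dye sticking to the surface. If it improves contrast, bleach before recording, which generally leaves a stable tissue signal.
6. Examine both chips at low and high magnification, including areas with no tissue.

The price is fine colocalization. Two sections can show the same tubule, but they cannot tell you whether a particular punctum touches a particular membrane. Your question allows that loss.

Don't try to save a chip by moving to Atto647N phalloidin and CellMask Orange, because those also give spots. Blocking and applying phalloidin first remain unproven. A double-stained section with single-stain controls would be acceptable for simply locating brush borders, but you need numbers. Use the two chips, and take every count from the one without membrane dye.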